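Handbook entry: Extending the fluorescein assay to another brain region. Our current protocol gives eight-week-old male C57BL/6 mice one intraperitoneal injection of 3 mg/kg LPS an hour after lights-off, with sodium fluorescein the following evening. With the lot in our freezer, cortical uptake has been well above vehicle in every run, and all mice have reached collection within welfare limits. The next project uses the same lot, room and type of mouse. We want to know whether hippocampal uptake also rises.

Keep the existing single injection.

1. Review leak and survival together. A schedule needs changing when one dose gives too little leak and a higher one causes deaths. In that case, 2 mg/kg on two consecutive evenings is worth piloting. Our records already show clear leak with full survival, so switching would add handling and break comparability for no evident gain.
2. Retain the dose, lot and clock time, because potency and time of day affect the response. Thaw aliquots no more than twice.
3. Randomize mice to LPS or time-matched vehicle, and monitor weight and humane endpoints, because past tolerance does not guarantee future safety.
4. Let fluorescein circulate for 45 minutes, then anesthetize, take serum and perfuse, so that dye in vessels is not counted as leak.
5. Calculate each region's uptake as dye per gram over dye per microliter of serum, which accounts for differences in exposure.
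6. Assay cortex alongside hippocampus in the first cohort. Experience with LPS schedules is mixed across laboratories, and cortex checks that ours still works.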